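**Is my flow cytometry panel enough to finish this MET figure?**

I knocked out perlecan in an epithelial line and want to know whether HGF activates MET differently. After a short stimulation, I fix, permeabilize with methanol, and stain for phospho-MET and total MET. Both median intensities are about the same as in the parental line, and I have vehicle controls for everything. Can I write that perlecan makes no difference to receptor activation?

**Best answer:** You need surface MET first. Permeabilized staining includes internal receptors that HGF cannot reach, and matrix loss can change the accessible share without changing the total. A smaller pool responding more strongly could look normal.

Stain parallel live, unstimulated cells on ice with an ectodomain antibody, after enzyme-free detachment. Omit HGF because it triggers internalization. Express background-corrected surface staining (S) and vehicle-subtracted phospho/total (R) relative to parental cells. Calculate R/S per replicate, multiplying by relative total MET if that differs. Show R, S and this per-surface-receptor index together.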